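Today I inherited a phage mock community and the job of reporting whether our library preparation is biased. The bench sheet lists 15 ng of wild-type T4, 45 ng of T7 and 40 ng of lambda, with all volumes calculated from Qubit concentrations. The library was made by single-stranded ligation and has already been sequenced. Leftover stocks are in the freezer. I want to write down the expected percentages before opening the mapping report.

What catches my eye is that T4, with its glucosylated hydroxymethylcytosines, was measured with a dye. Qubit appears to read that DNA about threefold low, so the pool probably got far more than the sheet says. It is tempting to expect modified DNA to drop out, but that severe loss belongs to multiple displacement amplification. Single-stranded ligation carries it through fairly well, so I should expect around two to three and a half times the listed share.

First I will clean up the leftover stocks, since RNA or free nucleotides would raise their absorbance. Then I will measure each by absorbance and by Qubit, and divide the first concentration by the second. Even ordinary DNA can give a ratio above one, so I will divide each ratio by the typical value for T7 and lambda. That gives me a correction, k, for each genome.

Each predicted share is k times the recorded mass, divided by the sum of those products. For now I will use 3 for T4 and 1 for the others. The products are 45, 45 and 40, totaling 130, so I expect about 35% T4, 35% T7 and 31% lambda. The latter two fall below their listed shares simply because T4 takes more room. I would divide by genome length and renormalize only if asked for genome copies.

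Next I will compare the mapped reads with these figures. If T4 is near 35%, that points to a quantification error, and I should not blame the library.

My prediction could run high, because ligation may still penalize the modification somewhat. The dye explanation is also an inference from limited evidence, and absorbance is no perfect reference. To look for remaining bias, I will propose two pools balanced by absorbance, one with wild-type T4 and one with a less modified counterpart. Neither would get the k correction.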